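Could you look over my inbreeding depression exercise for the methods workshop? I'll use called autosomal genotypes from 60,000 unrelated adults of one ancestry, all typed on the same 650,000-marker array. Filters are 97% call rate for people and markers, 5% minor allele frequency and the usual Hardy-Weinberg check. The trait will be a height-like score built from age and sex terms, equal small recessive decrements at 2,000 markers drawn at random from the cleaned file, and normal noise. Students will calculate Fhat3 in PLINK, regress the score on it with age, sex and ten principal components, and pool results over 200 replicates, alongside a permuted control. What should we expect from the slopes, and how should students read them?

The slopes should be negative and, on average, close to the value you built in. If each recessive homozygote loses d, complete inbreeding changes the expected score by minus d times the sum of pq over the 2,000 causal markers, where p and q are the allele frequencies. The permuted slopes should centre on zero.

Unrelated adults vary little in inbreeding, so individual slopes will scatter, but 60,000 people and 200 replicates should give a clear mean unless the added noise is overwhelming. Population structure is a small concern with one ancestry, ten components and no simulated environmental gradient. Genotyping error should not dilute the slope either, because the score and Fhat3 come from the same calls.

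Bias would arise if the causal markers differed in frequency or linkage disequilibrium from those used to measure inbreeding. Yours are a random draw from that very file, so they match on average. A modest departure remains possible because Fhat3 weights markers equally, whereas your decrements contribute in proportion to pq, and commoner markers tend to have more correlated neighbours. I am therefore confident of approximate recovery, though not exact agreement.

That match creates the real teaching risk. Students may conclude that Fhat3 is unbiased for real height, whose recessive variants may be rare, untyped and poorly tagged. Here, even chance variation in marker homozygosity affects the score, so you could recover the slope with no recent parental relatedness at all. Permutation cannot expose this, since it breaks every link between genotype and score.

Run the exercise as designed, and have students compare the pooled slope with the built-in value. They should read agreement as showing that the estimator works when causal variants resemble the measured markers, a condition your simulation guarantees and a real trait does not.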